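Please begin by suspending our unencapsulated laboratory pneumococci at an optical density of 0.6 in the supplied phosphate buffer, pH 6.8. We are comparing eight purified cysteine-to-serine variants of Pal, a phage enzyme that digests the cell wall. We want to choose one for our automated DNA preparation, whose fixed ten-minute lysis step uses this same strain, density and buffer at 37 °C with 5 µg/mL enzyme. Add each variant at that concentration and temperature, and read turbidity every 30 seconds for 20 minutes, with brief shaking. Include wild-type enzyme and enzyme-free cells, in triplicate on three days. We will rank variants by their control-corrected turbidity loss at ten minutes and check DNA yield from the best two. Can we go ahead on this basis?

Pneumococci can lyse on their own through the autolysin LytA, so the suspension may lose turbidity even without Pal. Your enzyme-free cells measure that background over the same period. Pal damage might encourage additional autolysis that subtraction would miss, but the same help would be available in your automated preparation, with the same strain, density and buffer. It is therefore part of the performance you want to select.

The enzyme could also change during the incubation. Remaining cysteines may oxidize, a serine substitution may loosen the fold at 37 °C, and released choline-containing wall fragments may tie up Pal through its binding domain. These effects would complicate a claim about intrinsic catalytic rate. Here, though, a variant that fades after three minutes would also fade in your real lysis step, and the ten-minute reading captures that cost at the concentration you will use.

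Several variants might clear the suspension before ten minutes, compressing the ranking. If so, they all finish within the time available, and choosing among them costs you little. Readings every 30 seconds will make such a plateau obvious, while triplicates on three days will show whether small gaps exceed ordinary variation.

Finally, turbidity is an indirect measure of DNA release. Settling could lower it without lysis, but micron-sized cells sink very little in twenty minutes, and you are shaking them. Nucleases could degrade DNA after release, but every variant is opening the same cells and freeing the same nucleases, so there is little reason to expect that to reorder them. Your yield check on the best two then tests the outcome you actually need, and wild type shows whether the substitutions have sacrificed any lytic performance.

Yes, go ahead as planned. I am confident that this is a sound basis for choosing a variant, because the screen reproduces the conditions and duration of the step it is meant to serve, and none of these risks undermines that comparison.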